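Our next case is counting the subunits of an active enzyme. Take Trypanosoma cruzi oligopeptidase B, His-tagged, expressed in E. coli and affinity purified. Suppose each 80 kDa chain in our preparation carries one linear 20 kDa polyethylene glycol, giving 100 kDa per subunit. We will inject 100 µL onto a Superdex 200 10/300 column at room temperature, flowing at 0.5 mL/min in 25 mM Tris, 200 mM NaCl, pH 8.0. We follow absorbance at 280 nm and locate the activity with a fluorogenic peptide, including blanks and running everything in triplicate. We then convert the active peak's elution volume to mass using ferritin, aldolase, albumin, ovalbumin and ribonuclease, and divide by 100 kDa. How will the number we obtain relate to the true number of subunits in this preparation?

Suppose the triplicates agree, the blanks are flat and activity coincides with a clean absorbance peak, yet the subunit count is wrong. Those checks establish where the enzyme elutes, but none tests the conversion to mass. The column separates by hydrodynamic size, and the calibration assumes that the sample packs its mass as compactly as the globular standards.

A modestly elongated protein might bias the apparent mass by tens of percent, but PEG departs much further from that assumption. A 20 kDa chain is a hydrated random coil with a hydrodynamic radius of roughly 4 to 5 nm, comparable to that of aldolase at 158 kDa. Adding 20 kDa to the divisor accounts for its weight but very little of its effect on elution. As rough estimates, one PEGylated subunit would behave like a globular protein of 300 to 400 kDa, and a dimer, truly 200 kDa, like one of 500 to 800 kDa. An error of only 25% brings a dimer to the point of being rounded to a trimer, so this effect easily changes the answer.

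Resolution adds a smaller problem. A PEGylated dimer would probably elute ahead of ferritin, the largest standard at 440 kDa, towards the column's upper limit. Its apparent mass would then be an extrapolation, and the peak could be hard to distinguish from aggregate.

The number obtained will therefore overestimate the true subunit count, probably by roughly threefold. A dimer could read as five to eight subunits, and even a monomer as three or four, so no fixed correction is dependable. The count should come from SEC with multi-angle light scattering, using both UV and refractive index detection to separate the protein and PEG contributions, and dividing the protein mass by 80 kDa. Running unmodified enzyme is a useful comparison, although PEGylation could itself alter assembly.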